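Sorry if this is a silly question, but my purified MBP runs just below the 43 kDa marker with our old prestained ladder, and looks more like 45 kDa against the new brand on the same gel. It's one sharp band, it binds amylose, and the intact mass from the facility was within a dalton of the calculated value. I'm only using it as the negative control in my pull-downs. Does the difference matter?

No, the difference doesn't matter, and your MBP is fine to use. An intact mass within a dalton is far stronger evidence than its position on a gel, and amylose binding shows that it's folded.

It's a reasonable thing to wonder about, though. Prestained markers carry dyes that change how they migrate, and each manufacturer assigns apparent sizes using its own proteins and gel system. Disagreements of a few kDa between brands are routine. Just note which ladder you used and stick to one within a figure.

For the pull-downs, match MBP to your fusion bait by moles rather than micrograms, with the same amount of resin and the same washes. Running a little of each bead sample on a Coomassie gel will show that the loading was comparable.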